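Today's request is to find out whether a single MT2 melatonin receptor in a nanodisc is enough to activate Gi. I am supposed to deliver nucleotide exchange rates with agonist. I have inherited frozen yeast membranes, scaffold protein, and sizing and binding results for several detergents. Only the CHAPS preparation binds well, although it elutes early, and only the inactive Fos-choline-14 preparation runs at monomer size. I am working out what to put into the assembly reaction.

Any claim about one receptor depends on my starting with active monomers. If I use the CHAPS material, I could load several receptors per disc and get convincing exchange rates that answer the wrong question.

So I need a fresh purification using both detergents. Phasing out Fos-choline-14 on the columns sounds like sensible preparation for reconstitution, but once CHAPS is in large excess, I can expect oligomers again. I will keep CHAPS at just 0.1%, alongside 0.25% Fos-choline-14 for dissolving membranes and 0.1% through affinity and sizing. That leaves Fos-choline-14 at equal weight or better. CHAPS can protect the binding site well short of its 0.5% critical micelle concentration, because micelles are already there. Ligand and cholesteryl hemisuccinate stay in throughout.

I am borrowing conditions known only for MT1, so before assembly I want electron micrographs for size and a saturation curve on the monomer pool. Perhaps only a tenth will bind. Then I can reconstitute with excess scaffold to favor single occupancy, and compare agonist-driven exchange with that of empty discs.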